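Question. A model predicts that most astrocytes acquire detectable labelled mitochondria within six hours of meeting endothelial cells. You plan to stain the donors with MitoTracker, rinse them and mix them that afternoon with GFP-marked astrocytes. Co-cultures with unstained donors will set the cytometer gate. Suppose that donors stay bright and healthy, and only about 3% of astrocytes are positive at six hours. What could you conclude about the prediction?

Model answer. The assay follows a stain in order to locate an organelle. Wherever a stain can move separately, it may turn up in places that its carrier never reached. Freshly stained donors do release MitoTracker, which labels the recipients' own mitochondria, so some or all of these positives could be false.

For that error to mislead us, however, the conclusion would have to depend on the positives being real. This one depends on the negatives. Escaped dye adds fluorescence, and cannot raise a gate set with unstained donors. Thus 3% is a ceiling on detectable transfer, and removing false positives would only take it further from a majority.

The same-day protocol is adequate for this question. Run it as planned and, given that result, reject the prediction under these conditions.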